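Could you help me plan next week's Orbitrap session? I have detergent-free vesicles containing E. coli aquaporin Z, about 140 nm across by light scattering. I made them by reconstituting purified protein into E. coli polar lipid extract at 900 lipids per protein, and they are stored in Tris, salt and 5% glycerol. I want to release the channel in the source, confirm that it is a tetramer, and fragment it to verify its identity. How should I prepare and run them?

Most people would remove the glycerol and add a strong supercharger from a liposome protocol, and that is right for your sample.

That recipe becomes a poor fit when vesicles come directly from cell membranes. With only 30–50 lipids per protein, those have little lipid to shed and tend to aggregate, so plain glycerol is useful as a stabilizer and mild supercharger. Your lipids are bacterial, but you reconstituted at 900 per protein. You have ordinary lipid-rich proteoliposomes, so proceed as usual.

1. Exchange the vesicles into ammonium acetate, for example 500 mM, on a 100 kDa filter. Repeat until the Tris, salt and glycerol are washed out.
2. Repeat the light scattering to confirm that they are still uniform and 100–200 nm across.
3. Add 3-nitrobenzyl alcohol to 0.1% shortly before spraying. The extra charging helps disperse the large amount of lipid around each channel.
4. Load an uncoated 4–5 μm emitter, insert a platinum wire, and apply 1.2–1.5 kV. Keep tip size and position constant, since supercharging depends on the initial droplet size.
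5. Begin near −160 V desolvation and 300 °C, with about 5 V in the collision cell. These are starting values, so tune the source until a resolved protein charge series appears.
6. Compare the measured mass with four times the monomer mass of your construct, allowing for bound lipids.
7. Isolate one charge state and combine electron-capture and collisional fragmentation to identify it. Allow for averaging about 2,000 microscans, and check beforehand that your spray lasts that long.
8. In a separate acquisition, eject a subunit. The masses and charges of the monomer and remaining trimer should add up to those of the precursor.

If the intact mass, fragments and ejection products agree, you can report the tetramer.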